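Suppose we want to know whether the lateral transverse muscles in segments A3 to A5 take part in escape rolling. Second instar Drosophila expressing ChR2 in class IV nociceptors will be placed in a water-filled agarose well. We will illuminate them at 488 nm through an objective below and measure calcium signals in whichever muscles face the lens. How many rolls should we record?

Each roll presents muscles either entering or leaving the C-bend. Here only about one in five presents them leaving, although both directions are similarly frequent. Thus N rolls yield about N/5 relaxing views, and the other views may miss transverse muscles active in the opposite phase. Obtaining R relaxing views takes about 5R rolls, or 6R with an untested margin. Far-side stimulation or driving the downstream Goro neurons might improve that ratio, but each needs its own check. Score the phase in about 20 rolls and, if relaxation is rare, plan for 6R.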